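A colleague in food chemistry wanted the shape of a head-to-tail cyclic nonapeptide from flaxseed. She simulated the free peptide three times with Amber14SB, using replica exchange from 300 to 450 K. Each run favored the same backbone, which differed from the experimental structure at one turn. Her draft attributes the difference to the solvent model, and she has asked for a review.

Most people would switch solvent models next, but that is premature. Escaping a ring conformation can require neighboring ψ angles to flip together, which may rarely happen even at 450 K. All three runs could therefore be stuck alike. She should try a hotter ladder, simulated tempering and Amber96 ψ parameters, one change at a time. The model's equilibrium preference is at fault only if her conformation stays dominant despite flips in both directions. To predict the shape, she should cluster frames pooled from different protocols, since wrong basins tend to vary while the native one recurs.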